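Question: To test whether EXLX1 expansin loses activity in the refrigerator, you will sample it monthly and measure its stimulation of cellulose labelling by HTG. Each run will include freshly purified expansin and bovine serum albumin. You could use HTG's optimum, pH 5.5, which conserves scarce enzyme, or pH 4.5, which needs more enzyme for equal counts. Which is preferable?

Model answer: Month-to-month changes in HTG might seem the chief threat, but each run has its own fresh reference. The real issue is that decay will be tracked as a shrinking boost to another reaction. A boost must start large to shrink measurably, and the most economical conditions for that reaction offer no such assurance.

At pH 5.5, expansin's boost to HTG is insignificant from the outset, an unexplained peculiarity of this pair. Fresh and decayed samples would look alike, and you might certify a shelf life that the protein lacks.

Choose pH 4.5, where stimulation exceeds the moderate effect at pH 6–6.8. Before storage begins, confirm that it gives the highest blank-corrected ratio of expansin to buffer among 4.5, 5.5, 6 and 6.8. Stability testing needs its own validation, so check that a fresh dose curve resolves partial losses. Maintain albumin at 0.33 mg/ml, which spares true stimulation and guards against decayed expansin scoring merely as protein.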